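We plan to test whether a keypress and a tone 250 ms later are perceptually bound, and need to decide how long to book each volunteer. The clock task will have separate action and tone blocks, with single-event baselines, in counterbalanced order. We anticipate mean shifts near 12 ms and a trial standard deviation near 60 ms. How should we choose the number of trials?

Practice effects are the familiar worry, but counterbalancing spreads them across conditions.

More consequential is that the target is a small average over responses that may differ in kind. An unchanged majority scales down whatever happens in a minority, until it resembles a weak effect throughout. Biochemists meet this when a kinase binds a tiny share of a protein complex: even a large change in that share barely registers in the bulk.

Here the minority would be trials on which volunteers time the wrong event. Their contribution to each mean is roughly their rate times the delay, so 5% would give the whole anticipated shift. A session sized merely to detect 12 ms could deliver a precise result that is wrongly credited to perception.

Since baseline-corrected means cannot separate binding from these errors, size the session for a comparison of trial-level models. Simulate volunteers under a null model, a false-report mixture and causal-inference models, using the planned delay and expected variability. At several candidate trial counts, estimate each simulated person's sensory distributions from their baseline trials, fit every model, and compare AIC, counting differences below about 2.5 as ties. Book enough time for a count that reliably recovers both the generating model and its parameters. Then preregister the same fits for the real, untrimmed reports, with group results given both including and excluding people who favour false reporting.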